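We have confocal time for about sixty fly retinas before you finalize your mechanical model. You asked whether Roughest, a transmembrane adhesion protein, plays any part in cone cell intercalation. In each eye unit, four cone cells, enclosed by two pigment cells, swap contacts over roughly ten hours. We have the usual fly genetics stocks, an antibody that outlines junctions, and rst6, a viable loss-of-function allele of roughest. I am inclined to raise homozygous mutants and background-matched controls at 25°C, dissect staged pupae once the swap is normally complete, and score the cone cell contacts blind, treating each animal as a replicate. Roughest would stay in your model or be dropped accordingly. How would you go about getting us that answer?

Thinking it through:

Dropping Roughest would rest on a normal-looking mutant, so what could make a retina look normal even though the protein contributes? I begin with the allele. A viable loss-of-function allele need not remove all activity, and the related protein Kirre shares Roughest's binding partners. The mutant may therefore retain enough adhesion to weaken the swap without stopping it.

What would a weakened swap look like at dissection? If the driving force fell by a third against unchanged resistance, ten hours would become fifteen. Any retina collected more than five hours after normal completion would look finished. The final contacts preserve no record of speed, which matters to a mechanical model.

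What else comes with removing the protein everywhere? Junctions move according to differences in tension and adhesion. Weakening all sides together can leave the balance nearly intact, whereas weakening one side shifts it. Roughest loss also disturbs the surrounding lattice, so a defect could reflect general disorder. Depleting it in scattered, marked cells would create local imbalances and show whether cone cells or their pigment neighbours need it. Unaffected units in the same retina would supply an internal clock, separating slow intercalation from slow development.

Are sixty retinas enough for that? Each contains roughly 750 units, so a few fields should provide many affected and unaffected examples. With fifteen animals in a group, paired comparisons can reliably detect a shift of about 0.8 standard deviations of the within-animal difference. That is adequate for a substantial contribution.

My choice is to spend the confocal time on marked roughest RNAi clones, scoring contacts and central junction length blind, by which cells are depleted, with animals as replicates. I would divide the retinas between mid-swap and just after normal completion, and use two independent hairpins to guard against weak or off-target knockdown. I am fairly confident this is more informative, because a normal rst6 endpoint carries a real risk of removing a contributing protein from the model.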